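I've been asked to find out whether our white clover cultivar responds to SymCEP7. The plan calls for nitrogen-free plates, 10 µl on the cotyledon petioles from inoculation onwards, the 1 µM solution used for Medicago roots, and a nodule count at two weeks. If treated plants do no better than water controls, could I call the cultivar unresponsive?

That concentration was chosen for a different way into the plant. A dose big enough to work across a poorly permeable layer may be excessive once the layer is sidestepped. In Medicago, the root endodermis probably accounts for just such a gap: on petioles, 10 pM to 10 nM promotes nodulation, 100 nM does nothing detectable, and 1 µM inhibits, for reasons unknown.

Clover's inhibitory threshold hasn't been established, so overshoot is only a suspicion here. But I could be writing off a responsive cultivar, especially as 10 nM on shoots does promote nodulation in white clover.

A null at 1 µM alone would therefore settle nothing. I'll run water and tenfold steps from 1 pM to 1 µM, on about 24 plants each, counting early, at day 14 and at three weeks. I'll start a day before inoculation, which works in clover; in Medicago, shoot dosing works at inoculation but seems to fail a day later. If excess is the trouble, some lower doses should beat water.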